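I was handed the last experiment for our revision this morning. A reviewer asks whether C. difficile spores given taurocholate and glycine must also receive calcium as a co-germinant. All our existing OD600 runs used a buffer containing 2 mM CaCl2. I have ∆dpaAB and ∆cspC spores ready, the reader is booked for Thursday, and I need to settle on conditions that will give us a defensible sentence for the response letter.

I am tempted to make the cleanest possible zero, but what would a flat line mean? Germination seems to need a few micromolar calcium, perhaps as a cofactor, far below signaling levels. EGTA would take away both functions. Chelex might too, though that is untested.

So I will simply omit CaCl2, call it "no added calcium," and compare it with our 2 mM buffer. Both get 0.2% taurocholate, 50 mM glycine and ∆dpaAB spores, which cannot flood their neighbors with stored calcium. Germination without the supplement answers the reviewer. The drop may be small, so I want ∆cspC for settling, a stronger stimulus of 1% taurocholate with 10 mM glycine, and a pro-SleC blot.

The trace requirement gets its own wells. I will span 0–50 µM EGTA, crowding points between 2 and 10. At the first dose that mostly blocks, I will run neither additive, EGTA, equimolar CaCl2, and both. I need some rescue and no stimulation from calcium alone.

Even then I can only suggest a cofactor, because EGTA catches other metals and I have no target.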